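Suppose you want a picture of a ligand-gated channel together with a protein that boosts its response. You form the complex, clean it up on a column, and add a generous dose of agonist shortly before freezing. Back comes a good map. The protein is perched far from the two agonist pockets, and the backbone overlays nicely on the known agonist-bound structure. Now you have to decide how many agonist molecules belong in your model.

Your map averages particles caught at the moment of freezing, and those particles need not have reached equilibrium. Think about what they met first. A potentiator favors the agonist-bound shape, lid closure included. By tilting a subunit it touches, it can apparently close that subunit's distant pocket while there is still nothing inside. Agonist then arrives to find the door shut. So concentration, an uncovered entrance and a matching backbone can all mislead you by a whole site.

Instead, list every subunit the protein touches, however lightly, and ask which lid each carries. Predict that those pockets may be vacant while the others fill. Refine without symmetry, choose a contour that shows agonist clearly at an uncontacted site, and view the suspect site at that same level. Make sure its side chains are equally well resolved.

This idea rests on little evidence, so test it by making grids with agonist first. Recovery of the density supports exclusion. If the pocket stays empty, consider competition, negative cooperativity or poor local resolution.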